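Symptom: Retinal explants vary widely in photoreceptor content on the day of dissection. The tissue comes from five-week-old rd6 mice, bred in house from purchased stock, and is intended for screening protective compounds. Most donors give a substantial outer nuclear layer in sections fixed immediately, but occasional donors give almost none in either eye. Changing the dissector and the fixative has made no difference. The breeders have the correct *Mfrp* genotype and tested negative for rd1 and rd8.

Possible cause: The poor donors may be homozygous for *Pde6b* rd10, which destroys the outer nuclear layer by about six weeks. A negative rd1 result does not exclude it, because that test examines exon 7 and rd10 lies in exon 13. Two unremarkable carrier parents yield roughly one affected pup in four.

Test: Amplify exon 13 from all breeders and from good and poor donors. Sanger sequence it and inspect c.1678 on the coding strand. A single C peak is wild-type, overlapping C and T peaks indicate a carrier, and a single T indicates a homozygote.

Remedy: Discarding poor explants leaves the carriers breeding. Replace them, or cross them to noncarriers and retain rd6 homozygotes free of rd1, rd8 and rd10. Test all incoming stock. Image new litters by OCT at four and six weeks before relying on that line for tissue.

If negative: This contamination is documented in only one colony, so other causes remain possible. Sequence affected and unaffected relatives' genomes at about 30-fold coverage, filter under recessive and dominant models, and confirm coding candidates in additional mice.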